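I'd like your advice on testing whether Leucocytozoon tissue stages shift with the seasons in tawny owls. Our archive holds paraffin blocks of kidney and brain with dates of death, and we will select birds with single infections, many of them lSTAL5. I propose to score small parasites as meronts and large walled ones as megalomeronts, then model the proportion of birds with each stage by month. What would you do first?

I would fix the scoring rule, because a megalomeront peak could partly reflect something else. Large walled lSTAL5 structures can be vessels holding what look like separate meronts. Only a few owls underlie this, with actin support from a lone kidney cluster, and a fragmented megalomeront inside a vessel remains possible.

Hide the dates from the scorer. For every walled structure without a central body, cut further H&E levels and reserve an adjacent section for smooth muscle actin. Use clone 1A4 at 1:500 after 20 minutes in pH 6.0 citrate at 97 °C. Check that ordinary vessels label in each archival section, since otherwise a negative means nothing. Assess the wall and its encircling cells, avoiding nearby capillaries, and record any lining, luminal erythrocytes or branches.

Score a megalomeront when you find a central body within one enlarged host cell. With no central body, positive actin and at least one vascular feature, score an intravascular cluster consistent with meronts. Leave all others undetermined. Model the clusters as their own category, and show the undetermined fraction for each month beside your seasonal curves.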